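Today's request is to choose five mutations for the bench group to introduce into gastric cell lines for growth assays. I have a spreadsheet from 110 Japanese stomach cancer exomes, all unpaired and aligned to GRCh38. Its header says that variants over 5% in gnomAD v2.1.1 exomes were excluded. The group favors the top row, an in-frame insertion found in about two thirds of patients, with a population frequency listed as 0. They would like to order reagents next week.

Before ranking anything, I need to know whether that zero was measured or was filled in for a missing record. Older releases can omit very common alleles, and sorting by recurrence pushes exactly those to the top. We could spend months modeling a normal polymorphism.

I will go back to the original calls, normalize them and preserve blanks. The most useful change is to substitute current gnomAD exomes, using East Asian frequencies. Then I will add current genomes, ExAC, 1000 Genomes and a Japanese panel, and reject whatever exceeds 5% in any one of them. The update alone might remove around a quarter more variants. That figure is not well established across cohorts, so I will compare both releases on our calls.

For promising variants that drop out, I will read the database quality flags and allele numbers before giving them up. For those left, I will consult a second local resource and flag any for which most carriers have allele fractions of 40–60%. I will also ask for normal tissue from a few carriers before we order, since filtering cannot prove somatic origin.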